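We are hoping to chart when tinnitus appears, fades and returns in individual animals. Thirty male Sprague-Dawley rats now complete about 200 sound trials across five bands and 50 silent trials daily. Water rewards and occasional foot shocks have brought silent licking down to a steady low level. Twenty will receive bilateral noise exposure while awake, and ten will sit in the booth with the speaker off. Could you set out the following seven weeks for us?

Low silent lick counts arise from a balance between thirst and the expectation of shock. Tinnitus can raise them by making silence resemble sound, but removing shock raises them as well. Unpunished follow-up would therefore carry even your shams past baseline.

Above all, hold the schedule and current constant from final training through week seven in all thirty rats. Use the lowest one-second shock that breaks spout contact, typically 0.25–0.75 mA. Leave the first two seconds of silence unpunished, shock half of silent licks at most, and stop at two shocks per preceding band and ten per session. Tinnitus-like licking can persist under this regimen.

Plot licks per silent trial by preceding band, omitting lick-free runs that start on a sound trial. Draw the cutoff at the upper limit of four stable baseline sessions. Expect nearly all exposed rats to cross early, and reserve "lasting" for a band consistently elevated through weeks five to seven.

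Verify stable shams, unchanged sound licking, and similar hearing in positive and negative rats. Describe remissions cautiously, because some could be relearning.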